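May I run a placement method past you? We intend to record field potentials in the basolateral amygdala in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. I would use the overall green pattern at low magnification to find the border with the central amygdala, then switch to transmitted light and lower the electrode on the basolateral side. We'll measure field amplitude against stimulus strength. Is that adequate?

Yes, it is. The reporter misleads in these slices when individual green cells are taken for interneurons, since many in the basolateral amygdala are principal neurons. You are using the glow only as a landmark, and your measurement assigns no identity to any cell. You therefore need neither CaMKII staining nor a larger sample. Find the border in green, match it to the fiber tracts visible in transmitted light, photograph the electrode position, and collect your input-output curves as planned.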